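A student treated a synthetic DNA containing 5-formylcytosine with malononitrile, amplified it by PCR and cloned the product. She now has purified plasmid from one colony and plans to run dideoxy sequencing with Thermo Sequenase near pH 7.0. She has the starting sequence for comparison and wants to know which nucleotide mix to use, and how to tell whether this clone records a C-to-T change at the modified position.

The ordinary sequencing mix is the natural first choice, and tracing the template's origin shows that it is right. When Thermo Sequenase copies the malononitrile adduct itself at neutral pH, inserting A causes pausing, so lowering dATP and raising dGTP helps. Here, PCR and cloning have replaced the adduct with an ordinary base pair. An initial A insertion became T in the original strand's position, while a G insertion became C. No adduct remains to cause a pause. Run the usual four lanes, align to the originally modified strand, and score T as conversion.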